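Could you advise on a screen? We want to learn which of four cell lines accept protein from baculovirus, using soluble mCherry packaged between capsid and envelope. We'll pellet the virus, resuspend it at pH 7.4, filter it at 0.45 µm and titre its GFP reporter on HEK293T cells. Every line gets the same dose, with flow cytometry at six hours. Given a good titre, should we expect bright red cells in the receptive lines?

Your plan sends an assembly through a separation, and then takes one part as evidence for all the rest. Parts that are weakly held tend to go missing first, and afterwards look as though they were never there. People who split ribosomes by withdrawing magnesium face this: the RNA remains whole, but some proteins fall off, so real partners appear unassociated.

Your titre follows the genome, whereas your screen follows a protein with only an envelope to keep it in. I'd expect weaker red signals than the titre suggests, and you could write off lines that are actually receptive.

Specifically, filtering the concentrated stock can drastically reduce protein delivery while hardly touching titre. The envelope probably shears and lets cargo out. The evidence is too thin to offer a loss factor or a safe pore size.

Use your 0.45 µm filter on the clarified supernatant instead, before pelleting. From then on, use sterile tubes and PBS, resuspend gently and don't filter again. If you want to add any later handling, try it on half a stock and compare the halves on HEK293T cells at equal, non-saturating transducing units. Reject it if mCherry at six hours falls while GFP at 24 hours holds.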